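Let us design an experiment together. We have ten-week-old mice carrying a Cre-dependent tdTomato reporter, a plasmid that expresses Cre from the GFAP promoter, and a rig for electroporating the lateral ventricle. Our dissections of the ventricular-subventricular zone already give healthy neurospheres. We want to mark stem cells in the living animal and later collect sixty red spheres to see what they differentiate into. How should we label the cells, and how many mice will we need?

Most people would electroporate the plasmid, wait a few weeks, and predict from the transfection efficiency that several percent of spheres will be red. Expect approximately none, in an otherwise normal culture.

Why? A promoter can only choose among cells that receive the DNA. From the adult ventricle, you reach mainly the ependymal layer, where most labeled cells express FoxJ1. That is the likely reason you miss the sphere-forming lineage. Nestin or CAG promoters will not fix this, and neither will waiting eight weeks. You may see a few red neuroblasts, but producing neurons does not prove that a cell can form a sphere.

So make the decision that matters most: give tamoxifen to GFAP-CreERT2 reporter mice, accepting that deeper astrocytes will also recombine. Save electroporation for studying ventricle-contacting cells. If your question concerned only culture, you could transfect sphere cells directly.

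Next, pilot about three mice per method, with tamoxifen as your positive control. If you include electroporation, section parallel animals to confirm delivery.

Set your sphere size threshold before looking. Electroporated cells make red clusters that stall at five to ten cells, appearing within a week, peaking around two, and nearly vanishing by four. Tally these separately. Then passage every apparent positive. The clusters will disappear, and longer feeding, FGF2 or LIF will not save them.

Finally, calculate p, the labeled fraction of full-sized spheres. You need 60 divided by (p × spheres per mouse) animals. If none of N spheres is red, the approximate 95% upper bound on p is 3/N, ignoring differences between mice. In that case, change methods instead of ordering more animals.

The evidence rests on few young adults and one protocol, which is why you pilot. Rare late contributions remain possible, and you should not carry this conclusion over to embryos, neonates, viral delivery or spinal cord.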